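Dark grains in a neuron mark metal in the stain called autometallography. But brain sections without grains often turn out to hold silver, mercury or bismuth when examined by mass spectrometry, probably because only certain inorganic deposits can develop the stain.

An unstained region of a hybrid fly's ovary can likewise hold germ cells. They carry the father's version of a marker protein, and the usual antibody recognises the mother's. Each method reports a favoured subset as though it were everything.

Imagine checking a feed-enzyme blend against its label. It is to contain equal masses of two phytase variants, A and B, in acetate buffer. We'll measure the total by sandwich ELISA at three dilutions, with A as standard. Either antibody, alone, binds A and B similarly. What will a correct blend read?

We're again summing different forms through one detector, so any form that responds weakly shrinks the total. Think of B as the poorly stained metal. If it gives a quarter of A's response, a good blend reads about 60% and is rejected at every dilution. It could also respond equally, or more strongly.

Such fourfold errors occur despite similar affinities, possibly because capture changes the detection site. Each variant needs its own calibration. Quantify pure A and B by A280 and compare their curves on one plate. If they differ, use variant-specific assays with matched standards, and confirm roughly 80–120% recovery at several mixing ratios before adjusting production.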